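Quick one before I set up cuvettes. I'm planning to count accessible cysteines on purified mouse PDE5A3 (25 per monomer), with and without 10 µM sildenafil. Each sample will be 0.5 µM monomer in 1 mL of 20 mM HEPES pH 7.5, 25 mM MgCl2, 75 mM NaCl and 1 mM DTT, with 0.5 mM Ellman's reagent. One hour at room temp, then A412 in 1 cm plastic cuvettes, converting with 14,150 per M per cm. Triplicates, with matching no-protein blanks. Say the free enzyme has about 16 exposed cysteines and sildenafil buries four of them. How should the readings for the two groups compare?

The intended signal follows from the thiol concentrations. Sixteen exposed cysteines on 0.5 µM monomer would release 8 µM of the yellow TNB anion, giving an A412 of about 0.113. Twelve would release 6 µM and give 0.085, so the difference sought is about 0.028.

Ellman's reagent, however, also reacts with DTT. At 1 mM, DTT supplies 2 mM thiol, 250 times the exposed protein thiol. Each DTT molecule reduces one reagent molecule and releases two TNB, so the 0.5 mM reagent will be consumed within seconds, leaving about half the DTT unused. The resulting 1 mM TNB has a nominal absorbance of about 14, far beyond an ordinary spectrophotometer's range. Any TNB that attaches to the protein will be stripped off by the remaining DTT. Blank subtraction or dilution cannot recover the signal, because the amount of reagent fixes the final colour whether or not protein is present.

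The pH, incubation time and absorptivity are much smaller concerns. TNB is essentially fully ionised at pH 7.5, the coefficient should hold to within a few percent, and matched blanks cover slow reagent hydrolysis. A small conversion error would scale both groups equally and would not erase a 25% difference.

As planned, both groups and their blanks will turn intensely yellow and give the same off-scale reading, with only noise left after subtraction. The DTT should be removed just beforehand by thorough desalting into degassed, reductant-free buffer, followed by remeasuring the protein concentration. Even 1 µM residual DTT contributes as much colour as four cysteines per monomer, so two desalting passes and an identically processed buffer blank are worthwhile. The corrected readings should then be about 0.113 without sildenafil and 0.085 with it, provided a short time course confirms that the protected cysteines do not gradually react during the hour.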